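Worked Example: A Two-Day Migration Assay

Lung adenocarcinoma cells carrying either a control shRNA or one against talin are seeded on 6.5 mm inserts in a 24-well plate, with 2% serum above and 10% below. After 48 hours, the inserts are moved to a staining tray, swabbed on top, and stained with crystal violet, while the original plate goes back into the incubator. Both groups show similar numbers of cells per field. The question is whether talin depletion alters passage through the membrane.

A stained membrane shows the cells that crossed and held on. Over two days, particularly with serum on top, others can let go and sink. Because talin supports adhesion, depleting it could enlarge that second population while leaving the membranes looking alike. The original plate must therefore be counted too.

1. Collect and pellet the lower medium, and count viable cells.
2. Fix the well floor with 70% ethanol, rinse gently twice with PBS, and count about eight random fields at 100×. Scan the entire floor if cells are patchy.
3. Multiply each mean field count by surface area divided by field area. Use 1.9 cm² for the floor and 0.33 cm² for the membrane, since adding raw counts would underweight the floor about sixfold.
4. Report the underside total, U, and the floor plus floating total, D. Estimate crossing as U + D.

A rise in D at constant U shows that more cells ended up below the membrane. Check proliferation and viability before attributing this to crossing, and test speed separately by wound closure.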